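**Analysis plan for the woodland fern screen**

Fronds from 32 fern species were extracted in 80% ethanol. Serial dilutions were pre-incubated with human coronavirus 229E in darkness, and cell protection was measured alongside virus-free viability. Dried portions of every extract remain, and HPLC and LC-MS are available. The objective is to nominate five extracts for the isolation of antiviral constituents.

**Rationale.** Ranking will use protection unexplained by pheophorbide A. This chlorophyll product is common and can act at tens of ng/mL despite darkness, so raw protection may reflect nothing else. Excluding every extract containing it would sacrifice good candidates.

**Calibration.** We will quantify it in all extracts by HPLC at 650 nm against an authentic standard. Because results elsewhere are inconsistent, we will verify its activity in three independent runs with our virus, cells and lighting. We will fit P(c) = c^h / (EC50^h + c^h), where P is fractional protection, EC50 is the half-protective concentration and h is the slope.

**Endpoint.** Excess equals measured protection minus P(c), with c = extract dose × pigment mass fraction. We will use the lowest strongly protective, non-toxic dose, diluting further if predictions approach 100%.

**Selection.** Candidates need over 80% protection and an excess beyond combined measurement and prediction uncertainty. Assay noise is provisionally ten percentage points, pending control estimates. The five largest excesses will advance and be reassessed after partitioning. Excess may reflect tannins, related pigments or synergy, so it does not establish novelty.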